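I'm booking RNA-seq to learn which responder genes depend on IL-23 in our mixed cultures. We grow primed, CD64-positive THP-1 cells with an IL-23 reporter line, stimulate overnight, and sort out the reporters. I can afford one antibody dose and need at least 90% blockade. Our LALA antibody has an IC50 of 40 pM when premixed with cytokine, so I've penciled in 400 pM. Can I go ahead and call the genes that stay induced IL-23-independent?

Raise the dose and verify it first. At 400 pM you may block only about half the signal, leaving IL-23-dependent genes looking independent.

Premixing gave your antibody time to bind before any receptor could. In your cultures it must catch newly secreted cytokine next to the responders all night, which appears to cost about tenfold in potency. Wild-type IgG1 can recover that loss, apparently by attaching to CD64 on the producers, and so stays near its soluble IC50. LALA cannot.

Here is how I would choose the dose.

1. Confirm the 40 pM baseline with premixed conditioned medium on your reporters.
2. Budget for a co-culture IC50 5-20 times higher, or 200-800 pM. With a Hill slope of one, inhibition is dose/(dose + IC50), so 90% requires nine times the IC50, or 1.8-7.2 nM.
3. Prime the producers overnight with 10 ng/mL IFNγ and verify CD64. In a 96-well pilot, combine 250,000 with 20,000 reporters per well.
4. Add twelve threefold antibody dilutions from 80 nM along with 8 µg/mL R848. Read at the peak of an antibody-free time course, usually around 16 hours.
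5. Fit four-parameter curves with both plateaus, average log IC50s over repeats, and record the shift from baseline. Calculate IC90 = IC50 × 9^(1/h), where h is the slope's magnitude.
6. Choose a dose several times that IC90, provisionally 25 nM. Confirm blockade under your sequencing conditions against a matched LALA isotype control, and check that producer IL-23 transcripts are unchanged.

If you have the wild-type version, include it in the pilot. It should match LALA in conditioned medium and outperform it in co-culture, and CD64 blockade should narrow that gap.

The multiplier rests on limited evidence, so let your pilot set the final dose.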